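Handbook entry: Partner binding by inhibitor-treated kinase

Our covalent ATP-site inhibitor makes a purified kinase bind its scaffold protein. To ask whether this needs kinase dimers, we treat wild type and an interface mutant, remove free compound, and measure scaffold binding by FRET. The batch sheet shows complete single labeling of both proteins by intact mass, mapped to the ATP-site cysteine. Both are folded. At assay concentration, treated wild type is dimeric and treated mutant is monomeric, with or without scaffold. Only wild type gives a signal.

Both proteins carry the inhibitor on essentially every ATP site. An interface mutation can weaken drug binding, and when that leaves the mutant less occupied, a missing response can be mistaken for a need for dimers. Here the mass spectra establish saturation, and the covalent bond maintains it during the assay. Proceed with the ordinary comparison.

1. Use equal concentrations of the two treated proteins from the documented batch, so that the labeling and oligomer measurements apply to your samples.

2. Titrate scaffold against each, alongside vehicle-treated protein, to separate induced binding from basal binding.

3. Correct the signals using donor-only and acceptor-only wells, and plot them without rescaling each curve to its own maximum. This keeps the difference in amplitude visible.

4. Repeat the titrations to estimate uncertainty. Inhibitor affinity measurements and higher doses are unnecessary, because occupancy is already complete.

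5. Report that the result supports a dimerization requirement for inhibitor-induced scaffold binding. Include the batch data, which show that the unresponsive mutant was folded, drug-bound and monomeric.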